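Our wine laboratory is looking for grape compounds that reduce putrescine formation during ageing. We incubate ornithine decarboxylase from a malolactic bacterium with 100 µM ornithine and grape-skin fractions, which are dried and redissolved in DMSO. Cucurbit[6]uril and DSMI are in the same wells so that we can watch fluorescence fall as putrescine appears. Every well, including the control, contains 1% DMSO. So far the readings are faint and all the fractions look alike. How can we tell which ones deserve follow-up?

Your solvent has probably displaced most of the dye before the reaction begins. DMSO binds cucurbit[6]uril weakly, but 1% is about 140 mM. Estimating the surviving signal as 1/(1 + DMSO%/0.056) gives around a twentieth. The control suffers the same loss, so comparing against it cannot reveal much. The essential change is to bring DMSO down to about 0.005% where you measure.

1. Find your own limit, since that figure has limited backing and varies with reporter and buffer. Titrate DMSO from zero to 1%, including several points below 0.06%, against the complex and against dye alone. At each level, measure the complex with no putrescine and with saturating putrescine. The difference is your working window.

2. Redissolve fractions in water wherever they will dissolve. These can still be followed continuously.

3. Incubate the others with enzyme and ornithine, leaving out the reporter. At set times, dilute aliquots into cucurbit[6]uril/DSMI and read promptly. Going from 1% to 0.005% takes at least a 200-fold dilution.

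4. Confirm that you can see the product, which will be at most 0.5 µM after dilution. Use putrescine standards with matching ornithine and solvent to choose the substrate level, enzyme amount and incubation time. Extra ornithine will make competitive inhibitors look less effective.

5. Use dilute detection buffer if it holds the pH. This can widen the window, although it will not stop DMSO competing.

6. Check that enzyme-free vehicle wells are almost as bright as solvent-free wells and fall similarly when spiked with putrescine. Test each fraction without enzyme too, because grape components may bind the host or absorb light. Check the enzyme's tolerance of 1% DMSO separately.

Once those checks pass, follow up the fractions whose samples stay bright while the control's fade. If dilution leaves too little product to measure, consider derivatising putrescine with the fluorogenic reagent DAB, and confirm its reportedly greater DMSO tolerance with your standards.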